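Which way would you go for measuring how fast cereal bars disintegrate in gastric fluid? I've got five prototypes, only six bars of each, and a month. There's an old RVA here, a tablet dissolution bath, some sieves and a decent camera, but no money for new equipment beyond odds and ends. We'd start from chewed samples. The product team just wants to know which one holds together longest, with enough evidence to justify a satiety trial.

I'd use the dissolution bath and sieves to measure how much stays in large pieces over time. RVA viscosity won't tell you that directly. With thin baffles on the cup wall to stop the chewed lump riding on the paddle, spikes from catching fragments can suggest how long breakdown takes, but that is only qualitative, and nuts or other hard pieces could jam it.

1. Practise on shop-bought bars, then use one bar per prototype to check timings, leaving five as replicates.
2. Cut each bar into five portions of about 5 g. Use one chewer and a fixed chew count, and check whether you need ethics approval.
3. Sieve one portion straight after chewing. Put the others in separate vessels with 500 ml of gastric fluid containing pepsin, at pH 2, 37 °C and 50 rpm.
4. Empty one vessel each at 15, 30, 60 and 120 minutes onto a 2 mm sieve. Rinse gently and identically, photograph, and dry to constant weight at 105 °C.
5. Plot retained dry mass as a percentage of the freshly chewed value, correcting for portion weight. Compare areas under the curves, treating each bar as one replicate.

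Two bars a day, in random order, takes under three weeks. Report the starting retention too, since a bar may fall apart during chewing.

If little breaks down in the pilot, switch to shaken bottles with glass beads. If the bars are small, drop a time point. A prototype that leads by clearly more than the bar-to-bar scatter is a reasonable satiety candidate, and if two tie, take both.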